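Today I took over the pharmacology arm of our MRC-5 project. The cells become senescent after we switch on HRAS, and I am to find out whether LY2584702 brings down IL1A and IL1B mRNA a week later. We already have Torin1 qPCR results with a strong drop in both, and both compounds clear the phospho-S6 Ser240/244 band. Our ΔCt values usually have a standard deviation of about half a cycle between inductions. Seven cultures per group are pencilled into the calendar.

I should design for a reduction of about 20%, far below the Torin1 response, and be prepared to detect nothing. The 20% is a judgment to use until I have transcript numbers for LY2584702 itself.

Matching blots do not imply matching cytokine responses. In RAS-senescent fibroblasts, this drug shuts down S6 phosphorylation while only nudging IL1A and IL1B. Silencing S6K1 or S6K2 does roughly the reverse, lowering cytokines while the band hardly moves. Torin1 also blocks 4EBP1 phosphorylation, which might explain its greater effect, although the mechanism is unsettled.

What does that do to the calendar? Using δ = −log2(1 − r), a halving is one cycle and a 20% drop is 0.32 cycles. For 80% power, with each gene tested at two-sided α = 0.025, separate groups need about 19(σ/δ)² + 2 replicates each. At our σ of 0.5, seven would do for a halving, but I would need about 48.

Pairing may help. I will run pilot inductions independently, give half of each vehicle and half drug, and calculate the standard deviation s of the ΔCt differences. Then I need roughly 9.5(s/δ)² + 3 pairs, which would be 12 if s turned out to be 0.3. If the number is unmanageable, my goal becomes a confidence interval narrow enough to rule out a large decrease.

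I will start LY2584702 at 2 µM and carry two positive controls, 25 nM Torin1 and double S6K1/2 knockdown. Both compounds get renewed every other day. In the LY2584702 wells, I must confirm that phospho-S6 falls, phospho-4EBP1 persists and proliferation does not resume.

If the controls respond and the drug does little, I can trust that result without concluding that the cells can do without S6K. My expectation rests on a single compound in a single fibroblast model, so the pilot also needs to check it in MRC-5.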